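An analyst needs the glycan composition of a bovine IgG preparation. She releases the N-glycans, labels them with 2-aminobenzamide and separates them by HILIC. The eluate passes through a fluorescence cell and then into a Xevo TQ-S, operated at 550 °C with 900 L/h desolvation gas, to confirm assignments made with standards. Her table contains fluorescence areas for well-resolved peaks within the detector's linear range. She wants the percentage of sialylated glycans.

Begin with where the signal is generated. When areas come from electrospray ions, a parent amount n that loses sialic acid with probability F contributes only n(1 − F) to its own channel. The remainder appears as a smaller glycoform. In glycopeptide MRM, this can require joint tuning of desolvation heat, gas and capillary voltage, even when cone voltage has no effect.

Here the areas come from fluorescence, recorded before the molecules reach the source. Nothing that happens in the spray can change them, so ordinary area normalization applies.

Each labeled glycan carries one fluorophore at its reducing end. Labeling yield and fluorescence response are approximately equal across glycans, so the area for glycan i is Aᵢ = c × nᵢ, where nᵢ is its molar amount and c is a shared constant.

Summing over all glycans gives ΣA = c × Σn. Dividing cancels the constant, leaving nᵢ/Σn = Aᵢ/ΣA.

She should therefore add the areas of the sialylated peaks, divide by the total glycan area and multiply by 100. The source settings can stay as they are.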